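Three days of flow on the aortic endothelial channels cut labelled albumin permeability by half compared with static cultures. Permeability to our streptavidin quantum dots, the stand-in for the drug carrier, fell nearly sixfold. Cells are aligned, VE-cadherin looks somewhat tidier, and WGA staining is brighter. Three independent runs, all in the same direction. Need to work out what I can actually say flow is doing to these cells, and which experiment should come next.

I can say that flow aligns the cells and lowers permeability, with about threefold greater effect on the dots than on albumin. I can't call that greater size selectivity unless both share a route, and streptavidin dots may cross through cell bodies, bypassing the junctions. Flow could be reducing that transport and tightening junctions separately. A fuller glycocalyx limiting access to the membrane is my best bet, but brighter WGA doesn't prove it. Closing rare large gaps or reducing vesicular transport could give the same result.

Next I'll check the route, then test the glycocalyx:

1. I'll remove free dye from the albumin, since it could mask a larger drop, and assay all channels at matched flow and pressure.
2. I'll map dots and labelled avidin on biotinylated matrix, with a biotin-free control to distinguish capture from uptake. Fewer junctional hotspots after flow would favour gap closure, while reduced deposition beneath cell bodies would point towards less transcellular transport.
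3. I'll treat static and conditioned channels with vehicle or heparinase III plus neuraminidase, piloting 30 to 60 minutes at doses that reduce heparan sulfate and WGA staining but spare VE-cadherin.
4. I'll measure dots and albumin together in three independent runs. If digestion preferentially restores dot permeability in conditioned channels, that supports a glycocalyx barrier to the dots. If verified digestion changes little, I'll follow up gaps or vesicular transport according to the maps.

Before claiming anything about delivery, I need to repeat the key comparison with the real carrier, because a different coating may mean a different route.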